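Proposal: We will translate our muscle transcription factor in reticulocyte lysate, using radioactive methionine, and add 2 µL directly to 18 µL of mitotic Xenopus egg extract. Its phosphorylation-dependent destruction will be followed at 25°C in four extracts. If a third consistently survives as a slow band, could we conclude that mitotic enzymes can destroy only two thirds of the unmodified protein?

Review: This assumes that the step producing the starting material leaves it otherwise untouched. Reactive preparations often act at additional sites, and the resulting forms are then credited to the original molecule. In radiotracer synthesis, for example, heating with base to attach fluorine can also scramble an amino acid's handedness, so a pure precursor yields a mixture.

Here the additional activity comes from lysate kinases, and the input cannot be assumed unmodified. For this factor, intermediate phosphorylation invites destruction while hyperphosphorylation protects. Molecules phosphorylated during translation reach protection sooner, and more survive. Two thirds could therefore be an underestimate, however well the four extracts agree.

Please add a dephosphorylated arm. Incubate part of the translation with alkaline phosphatase on agarose beads for 30 minutes at 37°C, titrating until only the fastest band remains. Remove the beads on a desalting spin column, and desalt the untreated portion too. A plain-bead incubation will control for warming and adsorption. Compare similar counts in each extract, summing every band. Later arrival at the top band and a smaller residue after treatment would show that the lysate contributed to the apparent limit.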